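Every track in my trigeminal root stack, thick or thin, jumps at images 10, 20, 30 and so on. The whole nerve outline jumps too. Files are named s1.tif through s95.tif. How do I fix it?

Your files are almost certainly loading alphabetically: s1, s10 to s19, s2, s20 and so on. That puts a misplaced section just before s10, s20 and s30, making everything jump. The slice labels will confirm it.

1. Copy the folder and pad the names with zeros, s001.tif through s095.tif. Alternatively, import the sequence in Fiji with "Sort names numerically" checked and save it as one stack.
2. Redo the alignment from the original images, since the old transforms used the wrong neighbors.
3. Scroll through to check that the outline moves smoothly, then rerun the tracing.

If the order was already correct, check whether each jump starts a new ribbon or slide. Reverse any rows photographed backward, realign across the joins, and record lost sections as gaps.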